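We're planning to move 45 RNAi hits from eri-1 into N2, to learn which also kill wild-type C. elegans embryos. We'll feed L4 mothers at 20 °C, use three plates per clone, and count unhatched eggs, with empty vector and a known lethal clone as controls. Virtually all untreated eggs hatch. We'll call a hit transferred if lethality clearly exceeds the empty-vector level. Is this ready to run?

Whenever findings leave a sensitised background, I ask whether they could change direction, since altering the severity or reach of a treatment can alter its net effect. With a signal such as gut Nile red uptake, a few eri-1 hits can go strongly the other way in N2, perhaps through shallower depletion or spared neurons. A rule that looks in only one direction would miss them.

That requires a readout with room to move both ways, however. Your baseline lethality is essentially zero, so a clone can raise it or leave it alone, and failed transfer will simply appear as a lost phenotype. Run the plan with your present criterion. Expect some clones to kill fewer embryos or none, and report those that pass as embryonic lethal by feeding in N2.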